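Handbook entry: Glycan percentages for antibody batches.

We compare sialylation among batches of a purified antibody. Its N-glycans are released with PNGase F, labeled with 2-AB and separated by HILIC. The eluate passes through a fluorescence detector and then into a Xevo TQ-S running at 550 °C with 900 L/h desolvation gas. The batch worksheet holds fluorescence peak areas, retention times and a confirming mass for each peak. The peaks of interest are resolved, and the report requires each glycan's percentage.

The usual calculation divides each peak area by the total, and it misleads when glycans break apart before they are measured. That can happen when the areas come from a mass spectrometer, because strong desolvation heat and gas flow can remove sialic acid even when cone voltage has no visible effect. Here the areas come from fluorescence, recorded before the sample reaches the source. Source conditions cannot alter them, so ordinary normalization is right.

1. Run a labeling blank and a reference glycan mixture with the batch. The blank identifies reagent peaks, and the mixture shows whether retention and resolution are acceptable.

2. Confirm that the largest peak lies within the fluorescence detector's linear range. A clipped peak would read low and raise every other percentage.

3. Assign peaks by retention against standards, with the masses as support. A smaller ion that exactly tracks a sialylated peak may have formed in the source, so do not split a fluorescence area on that evidence alone.

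4. Integrate every chromatogram with the same baseline rules, leaving out reagent peaks. Minor glycans are especially sensitive to where the baseline is drawn.

5. Calculate each percentage as 100 × A/ΣA, where A is fluorescence area. Each glycan carries one label, so area fractions closely approximate molar fractions without individual response factors.

6. Add the percentages of the sialylated peaks to obtain the sialylated share. Use the same set of peaks for every batch so that the totals are comparable.

7. Compare batch differences with the spread among independent preparations. Repeated injections alone miss the variation introduced by release, labeling and cleanup.

8. Report the percentages and keep the present source settings, provided that they give clear confirming masses. Retuning the heat and gas would change none of the reported values.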